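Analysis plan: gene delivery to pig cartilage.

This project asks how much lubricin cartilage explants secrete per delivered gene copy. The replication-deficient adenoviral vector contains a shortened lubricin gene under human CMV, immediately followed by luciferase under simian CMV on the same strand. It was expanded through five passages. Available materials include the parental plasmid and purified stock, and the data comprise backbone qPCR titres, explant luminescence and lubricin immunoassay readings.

Backbone titres arise from every genome carrying the PCR target, whether or not it still encodes lubricin. During expansion, human and simian CMV can recombine even at roughly 61% identity, leaving a hybrid promoter that drives luciferase alone. Such genomes can dominate within three passages, so titre and luminescence could both greatly overstate lubricin delivery.

We will therefore qualify the stock before calculating secretion per copy. DNA from purified fifth-passage virus and parental plasmid will be digested to release the lubricin gene. A fainter lubricin fragment relative to backbone, together with new bands predicted from the deletion map, will indicate loss.

We will then calculate R = (lubricin/backbone in virus) ÷ (lubricin/backbone in plasmid) by qPCR. Lubricin copies applied equal backbone copies applied multiplied by R, although the fully intact fraction may be below R. We must measure this ourselves because existing evidence is sparse and losses may depend on the transgene.

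If R is substantially below one, we will repeat the work with a newly verified vector pairing CMV with the unrelated EF1α promoter and using distinct polyadenylation signals.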